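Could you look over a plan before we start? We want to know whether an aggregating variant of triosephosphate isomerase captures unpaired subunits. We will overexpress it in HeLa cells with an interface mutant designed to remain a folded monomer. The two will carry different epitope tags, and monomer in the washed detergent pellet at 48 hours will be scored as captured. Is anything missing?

Telling such similar proteins apart is the first concern, and your separate tags settle it. However, you are assuming that removing a subunit's partner leaves its solubility in cells intact. Contacts between subunits often stabilize them, so a lone one might drop out of solution spontaneously. You would then record capture even if your two proteins never touched.

I can't say that your enzyme will do this, but the SOD1 monomer F50E/G51E does, possibly for that reason. It is almost native when purified, and its human fluorescent fusions appear soluble. Even so, the untagged protein becomes about as insoluble as the ALS mutant A4V after 48 hours of overexpression in HEK293FT cells.

Please express your monomer alone first, keeping the tag, cells, expression level, harvest and detergent unchanged. Compare its pellet-to-supernatant ratio with those of wild type and the aggregating variant. Whatever it looks like under the microscope, use appearance in the pellet as your score only if that ratio is near wild type.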